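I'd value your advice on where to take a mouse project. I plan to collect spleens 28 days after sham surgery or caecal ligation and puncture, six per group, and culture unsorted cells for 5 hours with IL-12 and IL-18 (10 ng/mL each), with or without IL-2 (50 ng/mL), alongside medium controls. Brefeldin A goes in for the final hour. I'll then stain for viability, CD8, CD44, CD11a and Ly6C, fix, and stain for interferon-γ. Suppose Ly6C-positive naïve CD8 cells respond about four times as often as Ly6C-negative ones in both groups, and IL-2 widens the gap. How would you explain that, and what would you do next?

IL-12 and IL-18 induce interferon-γ without antigen, so this assay measures readiness for bystander activation. Naïve CD8 cells vary in that readiness. Ly6C tends to mark those with stronger self-reactivity and tonic type I interferon exposure, which could plausibly leave them with more cytokine receptor or a more accessible Ifng locus. IL-2 would then amplify an existing advantage through STAT5. Seeing the same ratio after sham surgery suggests a normal feature of the naïve pool that persists after sepsis.

Because you stain after culture, I did consider whether responders might simply acquire Ly6C. To create a fourfold difference, many would have to move from negative to clearly positive within five hours. That is short for such a shift, especially with brefeldin A blocking export for the last hour. Your medium wells will also show whether the Ly6C profile moves, so I would take the subsets at face value.

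Next, compare the frequency and number of Ly6C-positive cells within the CD44-low, CD11a-low gate between groups, since sepsis could change total output by changing subset size. Then measure IL-18 receptor, CD122, phospho-STAT4 and phospho-STAT5 in each subset, and stimulate sorted cells to see whether the advantage needs neighbouring splenocytes.

My working explanation is that Ly6C marks naïve cells already poised to respond to cytokines, and I would pursue the signalling behind that and whether sepsis expands them.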